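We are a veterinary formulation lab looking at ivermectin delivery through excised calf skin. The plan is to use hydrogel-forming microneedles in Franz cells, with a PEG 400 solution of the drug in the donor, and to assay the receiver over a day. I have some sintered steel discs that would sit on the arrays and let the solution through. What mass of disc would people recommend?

Use the cell's clamp to hold the array, since a free-standing disc may let it work loose. The needles swell on moisture from the skin, hardly at all in PEG 400, so early lifting can mean no delivery.

Put a steel ring about 0.5 mm thick on the skin to leave expansion space, and insert the array inside it. Bridge the ring with a stiff perforated plate, clamp the donor over that, and then pour in the solution. This arrangement has limited support, from pig skin, so verify overnight retention and swelling in calf skin first.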